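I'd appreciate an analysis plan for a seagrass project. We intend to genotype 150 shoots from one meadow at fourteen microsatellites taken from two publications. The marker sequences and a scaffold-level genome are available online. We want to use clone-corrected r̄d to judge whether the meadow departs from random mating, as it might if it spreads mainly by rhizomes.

Begin by locating all fourteen markers in the genome with blastn. Differently named markers overlap in one fungal panel, which makes this a risk worth checking in seagrass. Counting overlapping markers separately would probably inflate r̄d toward clonality, by an uncertain amount.

Group those that overlap or lie close together. If there are none, proceed as planned. Otherwise, try one marker per group first: reassign genotypes, clone-correct again and run 999 permutations, then repeat with the alternative members. Should the verdict differ from the fourteen-marker one, report the reduced panel's verdict and say whether lost power could account for it.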